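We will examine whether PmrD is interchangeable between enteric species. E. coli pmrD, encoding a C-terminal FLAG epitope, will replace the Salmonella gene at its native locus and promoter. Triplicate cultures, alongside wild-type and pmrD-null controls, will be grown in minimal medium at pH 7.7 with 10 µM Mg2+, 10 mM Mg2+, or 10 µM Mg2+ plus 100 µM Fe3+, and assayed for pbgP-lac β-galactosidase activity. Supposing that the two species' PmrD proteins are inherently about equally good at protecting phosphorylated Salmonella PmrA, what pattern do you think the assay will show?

The three conditions separate the two routes to PmrA activation. In low Mg2+, PhoP/PhoQ induces pmrD, and PmrD protects phosphorylated PmrA from dephosphorylation by PmrB, allowing pbgP transcription. High Mg2+ shuts this route down. Fe3+ is sensed directly by PmrB and activates PmrA without needing PmrD. Low Mg2+ without added iron is therefore the condition that tests interchangeability.

Placing the E. coli gene at the native locus and promoter should give it the normal timing and a similar level of transcription. Its partners are also all Salmonella proteins, so the weak connection between low Mg2+ and PmrA in E. coli itself does not predict failure here.

PmrD is only about 85 to 90 residues long, so one might wonder whether the FLAG tag could interfere. To change the pattern, those eight residues would have to substantially disrupt folding, stability or binding to PmrA. Short terminal tags are usually tolerated, and nothing here suggests otherwise. The tag is also very unlikely to create PmrA-protecting activity, so restored expression would be convincing as it stands. It might shift the exact level somewhat, but that would not obscure the large contrast with the null strain.

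I expect the replacement strain to behave essentially like wild type. In 10 µM Mg2+, both will show high β-galactosidase activity, while the pmrD-null strain stays near background. In 10 mM Mg2+, all three will show low activity. In 10 µM Mg2+ plus Fe3+, all three will show high activity, confirming that PmrB, PmrA and the reporter work even in the null. That pattern would mean that E. coli PmrD can substitute for the Salmonella protein in this pathway.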